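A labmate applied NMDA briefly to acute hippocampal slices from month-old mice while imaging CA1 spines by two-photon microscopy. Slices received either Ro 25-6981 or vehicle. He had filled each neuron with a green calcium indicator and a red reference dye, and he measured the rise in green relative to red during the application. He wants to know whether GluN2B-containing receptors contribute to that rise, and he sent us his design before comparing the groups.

The design suits the question. There is a similar experiment in which this inhibitor would be a poor choice, namely testing whether GluN2B is needed for lasting spine shrinkage. Agonist binding can drive that structural change without ions passing through the channel, so it survives Ro 25-6981 and calls for an antagonist at the glutamate site.

Here, though, the measured quantity is the immediate calcium rise. That signal follows from ion flow, both directly and through the depolarization it produces, and reducing ion flow is what the drug does. He has no reason to replace it.

He should subtract background, divide the change in green fluorescence by red fluorescence, average within each animal and condition, and compare drug with vehicle. He should also make the usual check that the indicator is not saturated. A smaller rise would support a GluN2B contribution, although the remaining signal could still include incompletely inhibited GluN2B receptors. His conclusion should concern calcium, since these measurements do not establish what controls spine size.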